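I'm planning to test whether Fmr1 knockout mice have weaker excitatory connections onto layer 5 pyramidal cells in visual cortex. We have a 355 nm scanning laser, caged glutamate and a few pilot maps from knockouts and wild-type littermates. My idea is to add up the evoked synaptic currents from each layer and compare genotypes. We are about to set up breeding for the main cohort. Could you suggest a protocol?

A quick comparison could mistake altered inhibition for altered excitatory wiring. Each flash also fires parvalbumin (PV) interneurons, which spike first and apparently stop some presynaptic excitatory cells from firing. That loss varies by layer and could vary by genotype. Voltage clamp cannot undo it, and GABA-A blockers cause epileptiform activity, so build brief PV silencing into the study.

1. Breed PV-Cre into both groups. Inject Cre-dependent eNpHR3.0 virus 2–4 weeks before recording. It spreads only 0.5–1 mm, so verify comparable coverage of the grid.
2. Use room-temperature ACSF with 2 mM calcium, 2 mM magnesium, 100 µM MNI-glutamate and 50 µM D-AP5. Record near −60 mV with cesium gluconate.
3. Begin with 50 mW pulses lasting 0.3–0.8 ms. Sample sites 100 µm apart in pseudorandom order, one every 5 seconds.
4. Add full-field 593 nm light through a dichroic that reflects yellow and passes UV, from 7 ms before until 60 ms after each flash. In both genotypes, confirm by cell-attached recording that it abolishes evoked spikes in labeled PV cells.
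5. Map every neuron with and without yellow light.
6. Sum EPSC amplitudes with onsets at 3–25 ms, excluding earlier direct responses. Subtract spontaneous rate in hertz × mean amplitude × 0.022 s.
7. Check near −5 mV that IPSCs beginning at 2–10 ms fall by roughly half or more while later ones largely persist. The EPSC rate should settle within about 10 ms, since a prolonged rise suggests polysynaptic recruitment.
8. Compare genotypes using the silenced maps, and report silenced-to-control ratios by layer. If you normalize by presynaptic spike counts, collect them under matching illumination.

A genotype difference that disappears with silencing points toward inhibition. Evidence for this bias comes from one cortical area, so your ratios are the test of it here. Silenced maps remain lower bounds because some PV cells lack opsin, other interneurons stay active and axons are cut.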